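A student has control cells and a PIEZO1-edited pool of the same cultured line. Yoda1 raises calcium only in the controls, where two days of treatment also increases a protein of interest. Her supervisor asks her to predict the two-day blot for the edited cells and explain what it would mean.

**How do the two signals arise?** Calcium reflects minutes of channel opening. Protein reflects days of exposure, potentially involving additional targets.

**What should she predict?** Neither outcome is assured. Late responses frequently disappear with PIEZO1, yet reports are inconsistent, so she should test hers.

**How does she test it?** She runs both genotypes with Yoda1 and vehicle in three independent repeats. For each endpoint, she divides the edited cells' log fold change by the controls'. Zero means fully dependent, and one means independent. Calling a remainder off-target requires validated null clones, which exclude incomplete editing.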